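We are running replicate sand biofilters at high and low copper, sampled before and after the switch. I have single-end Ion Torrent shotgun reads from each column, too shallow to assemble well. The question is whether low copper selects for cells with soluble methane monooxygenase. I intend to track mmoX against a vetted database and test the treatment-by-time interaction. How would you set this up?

Track mmoY and mmoZ as well, because replication cannot remove a bias in read assignment. On any short-read platform, one vetted marker may exceed its partners by as much as tenfold or so and point the wrong way. I can't say whether mmoX will, so test it.

Convert each gene to a cell fraction by dividing hits per kilobase by mean copies per carrier and by mean hits per kilobase for universal single-copy genes. Fit your model three times. Conclude selection only when fractions, assigned taxa and copper responses all correspond. Otherwise, present all three, treating the lower, taxonomically plausible fractions as your working answer.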